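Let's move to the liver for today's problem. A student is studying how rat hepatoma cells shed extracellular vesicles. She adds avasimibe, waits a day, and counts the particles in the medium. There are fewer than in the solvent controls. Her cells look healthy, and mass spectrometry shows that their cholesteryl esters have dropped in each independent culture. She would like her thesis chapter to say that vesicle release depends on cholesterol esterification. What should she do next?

She should ask what else the drug did. You know avasimibe as an inhibitor of SOAT, but in activated human CD4+ T cells it also turns down glucosylceramide synthase, or GCS, which starts ceramide on its way to most glycosphingolipids. Her whole effect could come from that. The evidence is slim and comes from another cell type, so she has to look for herself.

She begins with four lipid measurements: cholesteryl esters, free cholesterol, plasma membrane hexosylceramide and plasma membrane ceramide. Within each culture, she takes hexosylceramide over ceramide, then divides the drug value by the solvent value. Why a ratio? Because uneven membrane recovery cancels out. If she keeps getting less than one, GCS is probably slowed, whether or not ceramide climbs.

Now comes the part I most want you to remember. She counts vesicles under four treatments, side by side: solvent, avasimibe, pactimibe and eliglustat. Pactimibe is her second SOAT inhibitor, at a harmless dose that removes about as much ester. Eliglustat is her selective GCS inhibitor. If only eliglustat imitates avasimibe, she leans towards GCS. If only pactimibe does, and its sphingolipids stay put, she leans towards SOAT. If both do, both may matter.

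Could she use the older GCS inhibitor D-PDMP instead? Only as a biochemical yardstick. It can slow growth and trap cholesterol in lysosomes, so a matching vesicle count would be ambiguous.

Finally, she assays the enzyme. Write this down: 40 µg of lysate protein, 10 µM NBD-C6-ceramide and 2 mM UDP-glucose, in 50 mM HEPES at pH 7.4 with 25 mM KCl and 5 mM MnCl2. After 30 minutes at 37 °C, she extracts the lipids, develops a thin-layer plate in 65:25:4 chloroform/methanol/water, and compares fluorescent glucosylceramide with solvent and D-PDMP controls. If possible, she confirms by knockout.

Until then, her chapter reports an avasimibe effect and names reduced GCS activity as another explanation.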